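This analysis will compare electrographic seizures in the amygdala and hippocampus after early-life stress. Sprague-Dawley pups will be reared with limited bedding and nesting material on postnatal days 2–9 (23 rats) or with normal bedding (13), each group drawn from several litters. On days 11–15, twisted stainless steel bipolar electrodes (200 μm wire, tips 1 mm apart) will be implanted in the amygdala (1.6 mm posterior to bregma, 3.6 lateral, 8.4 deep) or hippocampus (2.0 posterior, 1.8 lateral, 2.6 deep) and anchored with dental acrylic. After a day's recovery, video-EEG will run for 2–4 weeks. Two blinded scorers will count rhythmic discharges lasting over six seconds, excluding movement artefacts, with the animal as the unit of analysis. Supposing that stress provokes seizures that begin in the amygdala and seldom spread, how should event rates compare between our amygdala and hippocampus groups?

Following one pup through, it leaves the impoverished cage on day 9, undergoes surgery a few days later, and is connected to a cable while still dependent on its mother. Away from her it starts to cool within minutes and misses feeds within hours. Prolonged isolation would stress your controls too and compromise the recordings, so before weaning it needs either access to the dam or short, warmed sessions. With that ordinary care, both electrode groups have much the same experience, and handling is unlikely to create or erase a regional difference.

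Over the following weeks, the pup's brain grows while the electrode stays fixed to its skull. The deep amygdala tips could therefore end up relatively more dorsal. To erase the contrast, most would have to lose the focus for most of the recording. A gradual shift, roughly a fraction of a millimetre up to a millimetre, is more likely to weaken some late signals, given that the pair spans 1 mm. Terminal histology and a comparison of early and late weeks will show how much this matters.

When the pup has an amygdala seizure, could the hippocampal electrode pick it up passively and make the rates look alike? Its two closely spaced tips sit several millimetres from the source and see almost the same distant field, which largely subtracts out. A pair within the amygdala sees a steep local gradient. Little should remain in the hippocampal trace to be scored as a six-second discharge unless the seizure actually spreads.

On your supposition, stressed rats with amygdala electrodes should show clearly higher event rates, and a larger proportion with any seizure, than stressed rats with hippocampal electrodes. The latter should show only occasional propagated events, and normally reared rats should be near zero at both sites. The stressed hippocampal group would be having just as many seizures, mostly beyond the reach of their electrodes.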